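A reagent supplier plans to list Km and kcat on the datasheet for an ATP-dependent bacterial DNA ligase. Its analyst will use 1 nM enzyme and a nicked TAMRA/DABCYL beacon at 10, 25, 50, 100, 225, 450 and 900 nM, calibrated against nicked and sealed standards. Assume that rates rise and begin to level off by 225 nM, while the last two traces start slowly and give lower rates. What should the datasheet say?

**1. Why shouldn't the analyst simply fit all seven rates?**

Lagging fluorescence and falling rates can appear from roughly 300 nM beacon even when the ligase is uninhibited by unlabelled DNA. A Michaelis–Menten fit that includes such points gives too low a Km and kcat. Adding an inhibition term could advertise a Ki that doesn't apply to customers' DNA.

**2. Which measurement decides how to treat the last two?**

The analyst should ligate quencher-free substrate across the same range and resolve early samples on a urea gel. Each rate is fraction ligated × substrate concentration ÷ time. A decline there too would make real inhibition a candidate, whereas sustained rates place the downturn in the beacon assay.

**3. If the gel rates are sustained, what gets printed?**

Fit v = Vmax[S]/(Km + [S]) to the five lower concentrations, and divide Vmax by 1 nM for kcat. Milder distortion could remain in those points, so the values are called apparent. If Km is near 225 nM, try gel time courses first. Otherwise, print apparent Km and kcat, specify 10–225 nM beacon, and list no Ki.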